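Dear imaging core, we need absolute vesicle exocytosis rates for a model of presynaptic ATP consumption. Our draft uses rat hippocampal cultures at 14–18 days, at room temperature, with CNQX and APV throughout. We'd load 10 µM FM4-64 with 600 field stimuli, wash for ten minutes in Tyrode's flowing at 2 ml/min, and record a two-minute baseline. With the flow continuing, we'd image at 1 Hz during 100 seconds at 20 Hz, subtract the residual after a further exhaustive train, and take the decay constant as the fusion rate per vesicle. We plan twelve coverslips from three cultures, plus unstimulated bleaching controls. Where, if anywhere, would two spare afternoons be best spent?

The model needs fusion events, while the camera records dye leaving boutons, so I'm looking for places where those differ. CNQX and APV suppress recurrent activity, the baseline and unstimulated controls cover bleaching and spontaneous loss, and the exhaustive train removes unreleasable background. Sampling at 1 Hz is adequate for a decay over tens of seconds. Twelve coverslips from three cultures give a reasonable first estimate, and adding more would not expose a systematic error.

The less protected step is assuming that each fusion empties a vesicle of dye. FM4-64 takes time to leave the membrane, and then has to escape the cleft without partitioning into neighbouring surfaces. If some is retrieved first, the decay constant reflects the fusion rate multiplied by the fraction lost per fusion. Flow at 2 ml/min clears the bath, but it cannot speed dissociation and does little inside a cleft. Residual subtraction won't reveal the problem either, because retained dye eventually leaves on later rounds. The curve could be a clean exponential and still be too slow, though results differ between labs on whether dye retention slows destaining.

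For a comparison between conditions, that factor might largely cancel. Here it would pass straight into the ATP estimate. I don't know that it is large, since retrieval at room temperature may be slow enough for most dye to escape, but it is testable. Preferential reuse of emptied vesicles would also go unseen, so the constant describes the labelled pool under these conditions in any case.

A pHluorin reporter would be more independent, but expressing it takes longer than the time available. FM2-10 leaves membranes considerably faster and needs only a higher loading concentration and suitable filters.

I'd spend both afternoons interleaving FM2-10 and FM4-64 on sister coverslips, with identical stimulation. If the constants agree within coverslip scatter, dye retention is unlikely to be a major error, and I'd proceed as drafted. If FM2-10 is clearly faster, I'd use it for the main series and enter its rate in the model as a lower bound.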